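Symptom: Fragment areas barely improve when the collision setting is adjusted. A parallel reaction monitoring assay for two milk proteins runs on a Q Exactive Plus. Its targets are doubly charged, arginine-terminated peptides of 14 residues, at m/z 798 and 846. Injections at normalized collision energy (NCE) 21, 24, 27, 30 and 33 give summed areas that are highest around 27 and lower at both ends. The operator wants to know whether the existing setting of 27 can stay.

A search centered on NCE 27 misleads when the targets are short, doubly charged, arginine-terminated peptides near m/z 400 to 460. Those appear to cleave very easily, and on this instrument they usually favor a direct collision energy of 10 to 12, about half the converted default. Their series has to begin at the minimum of 10, and it may show nothing but falling signal.

These targets have 14 residues and lie near m/z 800 and above. Peptides of that size need considerably more energy, and it is unsurprising for tuning to gain nothing over the default. Their signal also falls on both sides of 27, so the search has enclosed its maximum. Accept the ordinary reading and finish the assay as usual.

1. Plot each of the roughly ten strongest fragments alongside the sum, using the injections already acquired. Confirm that the broad top is not produced by one erratic ion.
2. Examine those fragments in an actual milk digest. Reject any with shoulders, shifted retention or ratios that disagree with the standard.
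3. Take a clean, intense fragment as the quantifier and read the preferred NCE from its curve. Check that the qualifiers are still measurable there.
4. If that value differs from 27, compare the two in triplicate. Keep 27 unless the improvement exceeds the variation between injections.
5. Record the setting explicitly as NCE, so that nobody enters the same number as a direct energy.

No fault needs correcting, and there is no reason to restart from the instrument minimum. If the assay later needs more sensitivity, direct collision energy can be tried in a separate series, because a converted NCE value does not reliably locate the best direct setting. Revisit the search range if a short peptide joins the panel.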